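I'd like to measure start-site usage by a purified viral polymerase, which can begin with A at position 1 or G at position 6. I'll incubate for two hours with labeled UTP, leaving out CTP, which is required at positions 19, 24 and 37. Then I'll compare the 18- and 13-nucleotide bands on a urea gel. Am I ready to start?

Not quite, because your assignment rests on size alone, and anything else of that size will be counted as the product you expect. In prion typing, a mildly digested type 1 sample can, with one antibody, show the fragment size that defines type 2.

Your counterpart is RNA that starts at 6, passes 19 and stops at 24. It is also 18 nucleotides long, and would inflate the upstream share.

Withholding CTP makes an imperfect stop, so treat that band as a maximum until you know its 5′ end. Add a reaction labeled only with γ-32P GTP, plus an inactive-enzyme control, and avoid phosphatase. Polymerase-dependent label at 18 nucleotides marks read-through. Use that lane's long-to-short ratio to subtract it before calculating shares.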